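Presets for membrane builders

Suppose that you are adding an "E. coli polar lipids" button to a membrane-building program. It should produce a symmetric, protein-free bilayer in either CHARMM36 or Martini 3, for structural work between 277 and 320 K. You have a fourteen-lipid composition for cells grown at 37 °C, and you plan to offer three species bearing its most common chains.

A bilayer containing only this extract's dominant chains can be modestly more ordered than the whole mixture, especially when cold. Experience differs among laboratories, so validate each preset. Hold saturated chains near 37%, even if one species has none. Compare area, thickness and tail order with the whole mixture in replicates at 277 K. If order is excessive, try replacing 18:1 Δ11 with Δ9. This largely restores all three in CHARMM36 but overshoots in Martini 3. For each force field, ship the version that matches, or the whole mixture if neither does.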